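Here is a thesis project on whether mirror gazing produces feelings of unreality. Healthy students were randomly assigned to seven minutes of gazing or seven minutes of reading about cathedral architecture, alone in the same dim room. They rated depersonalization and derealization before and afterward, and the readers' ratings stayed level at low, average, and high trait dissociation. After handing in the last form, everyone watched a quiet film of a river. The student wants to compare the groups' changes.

A nature film causes trouble when it serves as the control, because solitary, passive viewing in dim light can raise detachment and narrow the gap between groups. This river film came after the final measurement, so it cannot have affected any score. The actual controls were reading, and their ratings held steady.

Go ahead with the comparison, then. Fit the ratings by condition, time, and trait dissociation, including interactions and allowing for repeated measures. Report how much more the gazers changed than the readers, with a confidence interval, and interpret it as usual.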